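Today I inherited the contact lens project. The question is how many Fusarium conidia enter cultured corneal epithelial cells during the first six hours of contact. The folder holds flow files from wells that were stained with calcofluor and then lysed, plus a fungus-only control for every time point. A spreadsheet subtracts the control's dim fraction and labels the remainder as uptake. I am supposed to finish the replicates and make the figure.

That subtraction only works if a conidium sitting on a corneal cell stains like one that never met a cell. I have no grounds for assuming so. Airway epithelium can leave Aspergillus conidia dim without engulfing them, and a fungus-only control cannot reveal that, however well timed. I don't know whether Fusarium behaves likewise, so I need to see where the conidia are.

I'll prelabel them with calcofluor and keep serum the same throughout. At each time I'll fix, outline the host membranes with fluorescent wheat germ agglutinin (5 µg/mL for 30 minutes), and take confocal stacks from top to bottom. Only conidia wholly enclosed in side views will count as internal. I'll score 100–200 per well, in triplicate wells across three independent runs, and plot 100 × internal / (internal + surface-bound). Macrophages will show that I can recognize real uptake.

I'll also stain spare cocultures the old way, including an early one. If obviously external conidia are dim, the spreadsheet is overcounting, and its numbers stay out of the figure.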